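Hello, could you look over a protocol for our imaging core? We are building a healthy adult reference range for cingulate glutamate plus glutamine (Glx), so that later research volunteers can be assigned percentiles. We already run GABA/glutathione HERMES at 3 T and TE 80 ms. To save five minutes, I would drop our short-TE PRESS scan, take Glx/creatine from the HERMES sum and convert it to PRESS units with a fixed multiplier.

Keep PRESS and build the range from it. Despite combining all transients without subtraction, the sum typically spreads adult Glx more widely, relative to its mean, than the GABA difference spectrum does, and linewidth can contribute. Neither reliably places people at their PRESS percentile, and a multiplier leaves everyone's position unchanged.

Other centres report mixed results, so collect both scans in the same voxel initially. Compare each estimate's SD/mean and plot it against linewidth. Consider substitution only if its consistency intraclass correlation with PRESS is above approximately 0.75.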